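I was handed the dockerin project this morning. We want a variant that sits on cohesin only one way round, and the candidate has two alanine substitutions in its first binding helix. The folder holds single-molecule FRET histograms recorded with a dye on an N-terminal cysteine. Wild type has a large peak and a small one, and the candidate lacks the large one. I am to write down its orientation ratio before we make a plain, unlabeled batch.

My first impulse is to write "all one way," but those molecules carried two changes, the alanines and the dye. Even at a terminus, the dye has different neighbors in each orientation and could penalize just one. A mild mutation might then push that peak out of sight. Two wild-type peaks only tell me that the dye cannot erase it alone. In our plain batch, the supposedly blocked orientation could still dominate.

So I need the candidate itself, with and without dye, in one assay that doesn't use fluorescence. Pulling should work if the orientations rupture differently. I'll tether at defined sites, keep traces showing a marker domain unfolding on each partner, and classify whole traces. I'll run both forms of wild type too, although they can't substitute for the candidate, because the two effects may not add.

I'll convert each fraction f to odds, f/(1−f). Labeled over unlabeled odds gives the dye's bias, and unlabeled candidate over unlabeled wild type gives the alanines' effect. For today, my entry reads "unresolved, from near zero to nearly wild type."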